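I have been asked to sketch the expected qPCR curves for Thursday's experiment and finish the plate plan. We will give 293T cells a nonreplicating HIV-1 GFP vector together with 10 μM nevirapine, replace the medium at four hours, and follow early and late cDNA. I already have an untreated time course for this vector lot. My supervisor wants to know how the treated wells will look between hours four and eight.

My first thought is that the waiting particles will all start together and catch up. But that assumes that clearing the medium restores synthesis inside the cells, and after a pulse this strong and long, synthesis can stay suppressed for hours. I will draw a flat or slowly rising line, shallower than the untreated culture's first rise, with late products further behind than early ones.

A little arithmetic supports caution. The relative rate is about 1/(1 + C/K), where C is the remaining drug and K is near 0.1 μM. Just 1% carryover would halve it. Stalled particles also decay, so perhaps only a third will be left at washout. Even allowing for decay can give too hopeful a curve. The cause is unsettled and the evidence is narrow, so the plate has to measure the shortfall.

1. I will set up untreated, pulsed and continuously treated wells, changing the medium in all of them together. The continuous wells get drug again and show how much synthesis leaks through.
2. I will collect DNA for both amplicons at washout, hourly through hour ten, and the next day. That last sample helps separate delay from permanent loss.
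3. I will divide everything by one untreated reference and compare the pulsed slope with the initial untreated slope. Scaling each curve to its own maximum would conceal a deficit.
4. I will add wells with a lower dose, a shorter pulse or extra washes. A benefit from washing would suggest carryover, while a deficit that grows with pulse length would suggest particle loss.
5. If we fit a model, I will examine the residuals after washout separately. If it overshoots, I will try a lag or a fraction that never restarts, then test it on a schedule left out of the fit.

For now, I will label hour four "medium changed" and leave the restart time open.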